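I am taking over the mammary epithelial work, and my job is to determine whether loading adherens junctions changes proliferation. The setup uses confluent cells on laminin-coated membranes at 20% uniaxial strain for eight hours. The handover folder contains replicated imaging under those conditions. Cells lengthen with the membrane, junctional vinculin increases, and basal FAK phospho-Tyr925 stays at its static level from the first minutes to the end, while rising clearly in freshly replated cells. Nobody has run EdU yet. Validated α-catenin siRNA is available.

A stretched-versus-static comparison becomes hard to read when the membrane also activates focal adhesion kinase, or FAK. Its growth signal can cancel a junctional brake, and then both the comparison and the knockdown need to be done under FAK inhibition. Sparse focal adhesion staining would not have reassured me.

The folder answers the question directly, however. FAK phosphorylation does not rise in these cells, on this coating, at any point during this stretch. The replated cells show that the stain can detect an increase, and the elongation shows that strain arrives. I have no stretch-induced FAK signal to block, so I will run the usual experiment.

1. I will seed control and α-catenin knockdown cells at confluent density and allow about 40 hours in normal-calcium medium for junctions to form. Spare wells will confirm depletion.
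2. Each stretched chamber will have a static partner from the same suspension, so that density and handling match.
3. I will hold 20% strain for six hours, add 10 µM EdU, and maintain the strain for another two before fixing.
4. I will count labeled and total nuclei with the sample names hidden, then calculate R as the stretched positive fraction divided by its static partner's fraction.
5. After at least four independent experiments, I will compare log R between control and knockdown.

If control R is below one and knockdown brings it toward one, that supports junction-dependent inhibition. If control R is above one and knockdown removes the increase, the junctions are probably promoting growth. If it stays near one, I will report no detectable effect under these conditions, with its confidence interval.

Published findings on junctional load are mixed, so the direction has to come from our own counts. I will also note in the write-up that we have not measured junctional force directly.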